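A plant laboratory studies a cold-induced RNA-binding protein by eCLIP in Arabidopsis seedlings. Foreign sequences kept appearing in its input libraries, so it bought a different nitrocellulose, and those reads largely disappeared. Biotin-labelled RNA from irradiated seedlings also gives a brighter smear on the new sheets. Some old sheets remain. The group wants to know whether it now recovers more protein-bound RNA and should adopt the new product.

**1. Which experiment should come first?**

Immunoprecipitate from equal amounts of irradiated and unirradiated seedlings, label both, and split the pair across both membranes. Nitrocellulose can keep RNA that was never crosslinked, so brightness alone cannot show better recovery. Losing the foreign reads settles a separate issue, as a cleaner product can retain more sample RNA.

**2. How are the images interpreted?**

At one unsaturated exposure, measure the region intended for excision and subtract local background. Calculate R = irradiated signal / unirradiated signal. The UV-independent share is roughly 1/R, often near a tenth and sometimes a fifth or higher. Few products have been characterized, so treat R below five only as a prompt to investigate. Unirradiated signal that drops on the old sheets implicates the new membrane. Two faint lanes suggest poor crosslinking or recovery.

**3. Would higher retention rule out the new product?**

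No, because input-normalized profiles usually change little. Make libraries on both products and compare fold-enrichment over size-matched input, significant peaks, and repetitive and abundant RNA families. Switching is reasonable if the membranes agree about as well as replicates do.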